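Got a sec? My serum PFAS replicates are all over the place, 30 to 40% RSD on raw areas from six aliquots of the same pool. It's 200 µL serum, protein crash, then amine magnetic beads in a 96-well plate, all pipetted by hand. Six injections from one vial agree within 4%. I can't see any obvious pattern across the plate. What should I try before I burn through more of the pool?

First, recalculate your existing data as ratios to the labelled standards, if you added them before the crash. If those agree within about 15% and the signals are adequate, the method may already be usable, because raw areas carry every variation in recovery and volume. If you didn't add them, start there.

My best bet for the scatter is uneven bead handling, since your injections are fine. Beads settle quickly, so remix the stock before every dispense and use wide-bore tips. Give them a full two minutes on the magnet, aspirate away from the pellet, remove the last of the wash and resuspend completely for elution.

Next I'd suspect the crash, as variable solvent carryover or pH changes binding. Use at least three volumes of acetonitrile, spin hard, transfer a fixed volume and dilute to about 10% organic at pH 4 to 5. Pre-wet tips for solvents and seal the plate promptly to keep final volumes consistent. If you use an organic wash, check it for PFAS, since solvent alone can strip the long chains from beads coated with primary-secondary amine, though yours may differ.

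To spare the pool, use spiked bovine serum. Run six individual preparations alongside six wells from one bulk crashed supernatant. If only the individual ones scatter, look at the crash or serum mixing. If both do, it's the beads or later, and spiking the final extracts will reveal any variable suppression. Should the beads remain erratic, try injecting the diluted crash supernatant directly.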